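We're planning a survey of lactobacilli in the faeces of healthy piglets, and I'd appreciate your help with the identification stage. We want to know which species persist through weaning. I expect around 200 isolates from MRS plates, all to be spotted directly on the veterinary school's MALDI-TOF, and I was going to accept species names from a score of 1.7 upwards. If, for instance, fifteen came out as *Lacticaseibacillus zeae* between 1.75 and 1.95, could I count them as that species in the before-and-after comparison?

Those fifteen would need a DNA identification before you count them. In probiotic supplements spotted directly on a Microflex LT with the stock Biotyper 3.1.66 library, some *L. rhamnosus* isolates are named *L. zeae* at 1.700–1.999. Inspecting the runners-up does not expose the error, because *L. rhamnosus* is absent from the best matches. Whether this extends to piglet isolates or other libraries is unsettled, so consider yours unresolved, without presuming either species. A wrong name could split one persisting species into two in your comparison.

Use species-specific PCR, as 16S sequences do not distinguish this group reliably. The *L. rhamnosus* assay is a sensible one to start with.

1. Streak the isolates afresh on MRS and give them 72 h at 37°C without oxygen.
2. Take colonies up in 0.4 ml TE. Add a further 0.1 ml TE carrying 5 mg lysozyme and 5 μl mutanolysin (2,500 U/ml).
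3. Hold the suspension at 37°C for 1 h, spin it down, and extract DNA from the pellet.
4. Amplify with PrI/RhaII, a pair that gives a product from *L. rhamnosus* and none from *L. zeae*. Each 20 μl reaction needs buffer, 0.5 μM primers, 0.1 mM dNTP, 0.025 U/μl Taq and 2 μl DNA. Take the MgCl₂ level and cycling programme from the primers' published conditions.
5. Run the products on a 1.2% agarose gel beside your positive and negative PCR controls.
6. Assign positives to *L. rhamnosus*, and back that up with a second species-specific PCR.
7. Test negatives that have amplifiable DNA for *L. casei* and *L. paracasei*. What remains may be true *L. zeae*, which a genome comparison with the type strains can establish.

Freeze a stock of every isolate with a weak *L. zeae* call, log it as unresolved, and enter it in the weaning comparison under the name its DNA gives.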